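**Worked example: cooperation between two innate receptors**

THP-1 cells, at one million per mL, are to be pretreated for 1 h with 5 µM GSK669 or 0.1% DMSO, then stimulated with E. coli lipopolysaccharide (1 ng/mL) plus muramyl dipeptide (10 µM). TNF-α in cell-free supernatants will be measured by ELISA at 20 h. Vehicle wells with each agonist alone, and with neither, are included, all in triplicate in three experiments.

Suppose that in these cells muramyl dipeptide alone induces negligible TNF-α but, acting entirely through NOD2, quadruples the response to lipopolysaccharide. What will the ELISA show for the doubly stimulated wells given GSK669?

I'll call the response to lipopolysaccharide alone one unit, so the doubly stimulated vehicle wells give four. GSK669 is a NOD2 antagonist, which puts three of those units within its reach.

Is there enough of it? Its cellular potency is roughly submicromolar to a few micromolar, so 5 µM should give substantial, though perhaps incomplete, inhibition. Muramyl dipeptide is nominally in twofold excess and could compete, but it is polar and reaches the cytosol inefficiently, whereas the lipophilic antagonist has an hour's head start. Depletion by the target is negligible, since 5 nmol per million cells is about three billion molecules per cell. Much of the TNF-α is also made in the first several hours, so the block needn't remain perfect for all twenty. If I assume roughly 70 to 90% suppression of the extra output, about 1.3 to 1.9 units remain.

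Could a fall instead reflect inhibition of TLR4 signalling? To mimic full loss of synergy, the compound would have to cut that response by about 75%. GSK669 is selective for NOD2 responses over Toll-like receptor responses at these concentrations, so an effect that large is unlikely, and 0.1% DMSO is both low and matched. Wells with lipopolysaccharide plus GSK669 would confirm this directly, and I'd expect them to stay near one unit.

I therefore expect the ELISA to show TNF-α falling from four times the lipopolysaccharide-only value to near that value, probably a little above it. It will remain well above the unstimulated background, because the NOD2 boost is largely removed while the TLR4 response persists.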